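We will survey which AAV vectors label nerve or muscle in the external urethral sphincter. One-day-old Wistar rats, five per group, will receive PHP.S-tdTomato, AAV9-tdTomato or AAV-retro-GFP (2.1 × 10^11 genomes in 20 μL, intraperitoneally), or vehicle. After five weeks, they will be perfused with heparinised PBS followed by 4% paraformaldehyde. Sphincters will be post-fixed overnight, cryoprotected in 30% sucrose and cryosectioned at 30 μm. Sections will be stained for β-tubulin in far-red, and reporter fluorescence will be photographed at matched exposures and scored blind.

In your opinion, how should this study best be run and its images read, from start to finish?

If I ended up wrong despite clean vehicle sections, I would suspect a false negative for nerve. Thin axons lie against large muscle fibres, so bright muscle in a 30 μm section could hide them or make unlabelled axons seem positive. That is plausible with AAV9, but confocal sectioning should resolve it, especially in nerve bundles clear of muscle.

I also wonder about the reporters. GFP competes with more autofluorescence than tdTomato, so matched exposures cannot make them equivalent. That would undermine an efficiency ranking, but matters less for locating clear labelling.

I would therefore run the survey essentially as planned. I would confirm that the promoters work in both nerve and muscle, spread groups across litters and sexes, and use neuron-specific βIII-tubulin. I would cut transverse sections along the sphincter, keeping the L6–S1 cord and dorsal root ganglia to check doubtful axons. I would match unsaturated settings within each channel, set thresholds against vehicle, and score nerve and muscle separately per animal. Reporter filling striated fibres means muscle labelling, while reporter following tubulin-positive axons through successive optical planes means nerve labelling. Before calling a vector negative, I would amplify its reporter with an antibody, and report absence only for this dose, route and age.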